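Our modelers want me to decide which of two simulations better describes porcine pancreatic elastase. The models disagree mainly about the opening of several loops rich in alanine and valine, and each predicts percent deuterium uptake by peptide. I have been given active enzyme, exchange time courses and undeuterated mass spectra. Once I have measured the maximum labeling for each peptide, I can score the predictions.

My verdict depends on loops full of residues that elastase cuts after. Self-digestion in the usual deuterated guanidine control could erase exactly those peptides, leaving me scoring regions where the models agree. That risk is extrapolated from another enzyme, so I will test it with paired controls. One gets saturating active-site inhibitor, verified by assay before denaturation, and one gets solvent. Rescued loop peptides take their maximum from the former. The catalytic peptide, which covalent inhibition may obscure, takes it from the latter if detectable. Only corrected peptides will enter my score.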